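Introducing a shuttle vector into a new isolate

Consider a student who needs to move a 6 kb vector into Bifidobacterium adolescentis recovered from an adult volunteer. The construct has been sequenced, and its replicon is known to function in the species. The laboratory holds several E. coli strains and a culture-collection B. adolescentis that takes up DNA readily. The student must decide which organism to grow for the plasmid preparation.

The usual choice is the cooperative relative, on the assumption that its methylation gives at least some protection against restriction. That assumption fails because restriction–modification systems vary within a species. The relative may leave the recipient's sites unprotected while, it is inferred, adding targets for enzymes that cut methylated DNA. Its plasmid can therefore perform worse than plasmid with no methylation.

The student should retransform the verified construct into dam⁻ dcm⁻ E. coli, purify it, and start with 0.5–1.5 µg per 100 µL of competent cells. A standard cloning strain will not do, since it methylates DNA too.

Two exceptions apply. A restriction-deficient derivative of the isolate itself, with methylation intact, is the best host when available. Another strain is acceptable when methylome data or direct testing establish compatibility.

The frequency of the penalty is poorly known. To check a donor, electroporate equal masses of donor and unmethylated plasmid into one batch of the isolate, in triplicate, with a no-DNA control. Compare colonies ÷ (micrograms × fraction plated), and adopt the donor only if it wins.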